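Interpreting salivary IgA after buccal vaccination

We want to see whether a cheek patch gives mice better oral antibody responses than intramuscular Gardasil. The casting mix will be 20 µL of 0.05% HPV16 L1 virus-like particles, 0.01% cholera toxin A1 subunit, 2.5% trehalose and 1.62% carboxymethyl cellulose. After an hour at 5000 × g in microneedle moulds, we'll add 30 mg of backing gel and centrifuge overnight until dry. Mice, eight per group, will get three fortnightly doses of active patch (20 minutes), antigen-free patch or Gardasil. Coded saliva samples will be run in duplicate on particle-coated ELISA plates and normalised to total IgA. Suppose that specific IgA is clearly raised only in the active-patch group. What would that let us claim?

You could claim that the active cheek patch induces salivary IgA against HPV16 L1 particles in mice, and that it does so better than intramuscular Gardasil at the doses and sampling time tested.

The antigen-free group shows that puncturing the cheek and depositing patch material do not produce the signal by themselves. Normalising to total IgA accounts for differences in saliva dilution and for a general rise in IgA secretion, while coding the samples guards against biased handling. The pattern also makes biological sense, since intramuscular vaccination mainly produces circulating IgG and is usually poor at inducing secretory IgA.

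Casting might conceivably break or aggregate the particles, but that would not overturn this result. A force of 5000 × g is mild for a protein shell roughly 55 nm across, and such particles are routinely purified at far higher forces. Drying is the greater stress, and the trehalose is there to protect against it. More decisively, loss of useful antigen would tend to weaken the patch response, so it could not explain the patch coming out ahead. Whatever fraction stayed intact, enough antigen arrived to raise antibodies that bind the particle preparation on the plate.

The comparison is between two complete vaccination methods. The patch is cast with 10 µg of particles and 2 µg of toxin subunit, and it differs from Gardasil in adjuvant and formulation as well as route, so the advantage belongs to that combination. The measurement is of binding IgA, with neutralisation and protection being separate questions.

Report each mouse's ratio of specific to total IgA, averaging the duplicate wells so that there are eight values per group, and give the size and confidence interval of the difference from Gardasil. On the outcome you measured, the patch gave the better oral response.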